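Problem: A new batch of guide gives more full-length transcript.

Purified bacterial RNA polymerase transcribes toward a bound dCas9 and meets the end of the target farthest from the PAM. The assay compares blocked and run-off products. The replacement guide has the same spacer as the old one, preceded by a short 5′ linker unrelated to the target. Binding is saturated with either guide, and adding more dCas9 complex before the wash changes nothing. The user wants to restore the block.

Likely cause: The linker is an unpaired 5′ tail. Polymerase coming from this side closes the DNA bubble and strips the guide off from its 5′ end. A dangling tail probably gives that separation a head start. Full occupancy shows only that dCas9 was present beforehand, so extra protein cannot cure eviction.

Remedy:

1. Remake the guide so that it begins at the spacer. Expect somewhat under half of collisions to end in read-through even then.
2. For a tighter block, add a 5′ inverted repeat of six or seven nucleotides that can pair with the displaced DNA strand. This bridges the bubble and can cut read-through severalfold.
3. Run the plain, linker and bridging guides together, with identical chase times and GreB levels. GreB increases read-through on its own.
4. Measure spontaneous dCas9 loss for each guide, so that falling off is not counted as eviction.

Evidence for the tail effect is slim and comes only from purified reactions. The plain-versus-linker comparison will show how much your linker matters.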